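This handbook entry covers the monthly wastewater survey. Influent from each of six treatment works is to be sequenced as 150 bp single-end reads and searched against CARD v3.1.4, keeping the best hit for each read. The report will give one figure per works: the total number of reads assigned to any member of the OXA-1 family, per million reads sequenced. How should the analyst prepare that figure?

The figure is a family total. Top hits mislead when alleles are reported separately, since nearly identical references tie and one gene's reads scatter among names such as OXA-140, OXA-33 and OXA-31. Here, all those names feed the same sum.

1. Keep one hit per read, so that each read counts once.
2. Add the counts for every OXA-1 family entry, because ties within the family change only the label.
3. Divide by reads sequenced and multiply by one million to allow for depth.
4. Report that total for each works, as planned.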